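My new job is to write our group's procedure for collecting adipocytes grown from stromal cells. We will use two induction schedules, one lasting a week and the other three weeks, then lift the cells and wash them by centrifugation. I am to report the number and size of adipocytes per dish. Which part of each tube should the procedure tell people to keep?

I can't write that line until I have looked. My instinct says to keep the top, as with digested fat, but cultured adipocytes sink in some preparations and rise in others, for reasons nobody has established. C3H10T1/2 cultures give floating adipocytes, while OP9 cultures after six days of induction leave even the big ones in the pellet. I also can't assume that our two schedules will behave alike.

For each schedule, I'll save some well-mixed suspension and centrifuge a small sample in the normal way. I'll examine its surface, supernatant and pellet for cells that have both a nucleus and plenty of lipid, using diameter and droplet appearance to judge maturity. The unspun material will tell me whether any numbers or sizes have gone missing. A visible layer won't excuse me from inspecting the pellet.

We only need counts and sizes, so sorting is unnecessary. The procedure will say to harvest and wash any floating layer, keep any pellet with adipocytes in it, and count both whenever they split.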